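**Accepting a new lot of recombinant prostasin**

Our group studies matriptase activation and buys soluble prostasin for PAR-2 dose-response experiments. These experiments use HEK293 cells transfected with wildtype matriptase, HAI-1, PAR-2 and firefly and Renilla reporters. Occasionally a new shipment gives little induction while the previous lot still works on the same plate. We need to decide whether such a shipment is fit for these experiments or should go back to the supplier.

1. Confirm the matriptase construct on the plate map. Silence with soluble prostasin is misleading for zymogen-locked matriptase, which can signal well if active, membrane-anchored prostasin is coexpressed. Our cells carry the wildtype enzyme, which responds to soluble protein, so an ordinary lot comparison is valid.
2. Prepare all matriptase wells from one transfection mix. This keeps receptor and HAI-1 levels comparable between lots.
3. Serum-starve the cells and apply matching dilution series of the old and new protein for the same length of time. Equal dose and exposure let you attribute a difference to the reagent.
4. Include each lot's buffer alone, along with no-matriptase wells. These reveal buffer effects and any induction that is independent of matriptase.
5. Calculate firefly/Renilla, divide by the corresponding buffer value, and plot against concentration. A full curve separates reduced potency from complete inactivity.
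6. Repeat with a fresh aliquot and transfection to exclude a handling error. If the new lot remains weak while the old one works, return it, because it has failed in its intended use.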